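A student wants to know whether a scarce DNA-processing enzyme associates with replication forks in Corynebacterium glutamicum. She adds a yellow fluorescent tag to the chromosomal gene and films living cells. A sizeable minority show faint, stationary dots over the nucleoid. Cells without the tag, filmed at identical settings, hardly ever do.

Question 1. Has she demonstrated binding?

No. Free fluorophore can yield similar dots in approximately 30% of cells, a background that untagged cells cannot reveal.

Question 2. Which comparison matters most?

She should express the tag alone using the gene's own expression signals, and require the fusion to exceed it reproducibly. Evidence varies among laboratories, so she must measure this baseline herself.

Question 3. What else does she need?

Losing the excess in non-replicating cells supports fork association. Imaging replisome subunits of known stoichiometry establishes the fewest copies she could detect.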